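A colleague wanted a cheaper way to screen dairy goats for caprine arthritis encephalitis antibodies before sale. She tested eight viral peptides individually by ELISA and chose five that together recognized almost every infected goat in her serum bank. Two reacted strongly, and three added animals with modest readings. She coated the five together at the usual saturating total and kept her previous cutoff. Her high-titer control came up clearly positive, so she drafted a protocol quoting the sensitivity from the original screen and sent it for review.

The draft probably overstates sensitivity, and infected goats could be sold as negative. Sharing a well typically pushes the signal below that of an animal's best peptide, even with plentiful antigen, probably because antibodies less often attach with both arms. A high-titer control can survive this while goats recognizing only the three modest peptides disappear. Small pools have performed well in some laboratories and badly in others, so hers needs a direct check.

She should run the individual peptides, the strong pair and the full pool on the same sera, including weak and single-peptide reactors. She should use identical detection reagents, subtract each serum's no-peptide reading, and derive each pool's cutoff from uninfected goats.

Dividing pooled signal by the best individual signal gives retention. Goats whose best reading falls below the new cutoff divided by typical weak-reactor retention are at risk. Starting from the pair, she should add a modest peptide only when it finds more goats than it loses at equal specificity. The quoted sensitivity should come from independent animals, compared with separate wells and the best single peptide.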